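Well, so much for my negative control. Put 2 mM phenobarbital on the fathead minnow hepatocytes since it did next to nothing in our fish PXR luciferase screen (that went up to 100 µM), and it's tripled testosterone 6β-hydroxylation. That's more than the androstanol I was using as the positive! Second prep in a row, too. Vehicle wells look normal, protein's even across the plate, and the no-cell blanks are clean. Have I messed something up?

Probably not. This looks like real induction, and your two results don't conflict, because 2 mM is twenty times the highest concentration you screened. Phenobarbital is a low-potency inducer, commonly used at around 0.5 to 2 mM in mammalian hepatocytes and active in a similar range in zebrafish cells, so doing little at 100 µM doesn't make it a negative. Two preps with normal vehicles, even protein and clean blanks also argue against a handling error.

PXR is the likeliest route, since teleosts lack CAR, although fish responses to phenobarbital vary and activity alone doesn't establish the mechanism. If your screen used another species' receptor, that could contribute too. Beating androstanol isn't alarming either. Phenobarbital can do that in zebrafish hepatocytes despite being the weaker reporter agonist, possibly because the cells clear steroids quickly, while phenobarbital tends to persist. The same may hold in minnows, so use the reporter to choose concentrations, and rank maximal induction in hepatocytes.

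I'd follow it up this way.

- Extend the reporter curve through 0.1, 0.3, 1, 2 and 3 mM, ideally with fathead minnow PXR, alongside viability and a receptor-free control. A receptor-dependent rise at the top would resolve the discrepancy, even if it stays below androstanol.
- Run the same concentrations on hepatocytes and measure CYP3A mRNA as well as activity. If both rise, you have induction, even if the reporter stays flat. If only activity rises, sample mRNA earlier before considering enzyme stabilisation or another P450.
- Check the medium's pH at 2 mM, since the sodium salt is alkaline. If you used the free acid in DMSO, make sure the vehicle wells had the same final solvent concentration.

For the next plate, use matched vehicle as your baseline. If you also need an inactive compound, choose one that is flat in both the reporter and hepatocytes at the concentration you'll actually use. Renew the androstanol at least daily, and wash the cells before adding testosterone, since leftover steroid may compete with the substrate and make your positive look weaker than it is.

Keep the data from both preps. If the concentration response holds up, phenobarbital may well be the better positive control for these cells.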